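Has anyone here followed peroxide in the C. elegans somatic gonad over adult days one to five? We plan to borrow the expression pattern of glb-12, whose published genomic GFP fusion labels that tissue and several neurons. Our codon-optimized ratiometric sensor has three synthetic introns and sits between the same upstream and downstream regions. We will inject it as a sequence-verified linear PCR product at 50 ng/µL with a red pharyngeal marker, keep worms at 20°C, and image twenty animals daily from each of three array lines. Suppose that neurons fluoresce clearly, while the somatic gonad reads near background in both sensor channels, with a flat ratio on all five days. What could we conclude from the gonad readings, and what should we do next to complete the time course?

A flat ratio might tempt us to say that peroxide is stable, but with both channels near background we are mostly dividing background by background. Even extreme oxidation or reduction should leave a ratiometric sensor visible in at least one channel, so we probably have too little sensor there.

Could the construct simply be faulty? Sequence verification and bright neurons argue against a general failure of splicing, translation or folding. Array silencing comes to mind, but that is chiefly a germline problem, and our tissue is somatic. Mosaic loss should leave some positive gonads among three lines and twenty animals per line daily. Nor would an age-related decline readily explain darkness from day one.

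So did we really borrow everything that produces the glb-12 pattern? The genomic fusion contained the native introns and coding sequence, while we kept only the flanks. Synthetic introns can boost expression, but they would not replace a tissue-specific enhancer or alternative promoter inside the gene. Losing one could spare neurons while removing gonad expression. That fits well, although we have not shown it.

We could restore the whole gene and express the sensor alongside it, but GLB-12 is a redox-active globin that can generate superoxide, so extra copies risk changing the peroxide we want to measure. Mapping the missing element would also be a detour, since we only need expression in the right cells.

We should therefore treat these gonad readings as uninformative about peroxide, rebuild with an established somatic gonad driver, and repeat days one to five. For the sheath, we would use the lim-7 regulatory region including its first intron, and report the result as sheath-specific. Beforehand, we should confirm that both channels clear background on days one and five, and that applied peroxide shifts the ratio. We can be fairly confident of recovering signal, though only moderately sure that a lost intronic element caused the failure.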